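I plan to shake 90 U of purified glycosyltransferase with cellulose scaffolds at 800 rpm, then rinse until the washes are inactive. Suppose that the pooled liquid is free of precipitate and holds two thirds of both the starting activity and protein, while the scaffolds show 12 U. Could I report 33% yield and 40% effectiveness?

Loose enzyme carried over in the pores is the obvious concern, but your rinsing deals with that.

You are also equating a whole loss with one destination, which overestimates it if anything else contributes. Similarly, qPCR may overstate where an antigen is made, possibly by counting noncoding RNA as well. Shaken carriers can inactivate dissolved enzyme even when carrier-free controls are stable, making yield look doubled and effectiveness halved.

For that to happen, though, inactive protein must stay in the liquid, so activity would fall further than protein. Yours would fall equally, leaving specific activity unchanged, and binding would account for all 30 U. So use the usual calculation: yield is 30/90, or 33%, and effectiveness is 12/30, or 40%.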